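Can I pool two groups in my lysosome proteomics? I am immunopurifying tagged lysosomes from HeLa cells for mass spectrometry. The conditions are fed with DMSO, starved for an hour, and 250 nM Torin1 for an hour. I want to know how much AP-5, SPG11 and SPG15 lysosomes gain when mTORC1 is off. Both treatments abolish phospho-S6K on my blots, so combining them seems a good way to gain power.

**Best answer:** Keep them apart, because you should expect opposite signs. Starvation adds this complex to lysosomes, but an hour of Torin1 depletes it to less than the fed amount. Pooling could cancel two real effects.

Your blot reports kinase activity and says nothing about location. Starved lysosomes shed mTORC1. Drug-treated ones retain it, and it may then obstruct other proteins that depend on the Rags.

Normalize each sample to resident membrane proteins such as LAMP1. Then calculate log2(starved/DMSO) and log2(Torin1/DMSO) within each replicate. Look for positive values in the first contrast and negative values in the second, across SPG11, SPG15 and all four AP-5 subunits. Inspect missing values before filtering, since a depleted subunit may drop below detection.

Next, calculate the same ratios for mTOR and RAPTOR. They should fall with starvation and hold steady or rise with Torin1.

That pattern would not prove competition. To probe it, ask whether RAPTOR knockdown prevents the depletion, an outcome that is not yet established. Judge other Rag partners individually, since TFEB accumulates on lysosomes with Torin1.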